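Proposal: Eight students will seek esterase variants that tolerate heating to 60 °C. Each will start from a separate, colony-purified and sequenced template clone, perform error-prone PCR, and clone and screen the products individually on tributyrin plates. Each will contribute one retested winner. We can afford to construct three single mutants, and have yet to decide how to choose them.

Review: Counting recurrent substitutions is the natural approach, and it is only as good as the independence of the clones counted. Within one library, a minor template variant can become dominant before screening, so that many winners inherit the same useless change.

That requires a common pool in which the variant can spread. Here each winner has its own template clone, reaction and library, and an accident in one student's tube cannot populate the other seven.

Use the ordinary method. Align the eight winners with the parent, and favour substitutions that recur or cluster in one region. Construct the top three and compare their heat tolerance with the parent's.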